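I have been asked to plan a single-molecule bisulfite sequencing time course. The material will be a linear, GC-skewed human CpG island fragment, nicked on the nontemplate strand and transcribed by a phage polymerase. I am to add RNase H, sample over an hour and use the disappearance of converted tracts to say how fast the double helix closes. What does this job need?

I cannot equate fading footprints with closure. On such DNA they can nearly vanish while forks remain, most likely held open by self-pairing of the displaced strand.

I will check nicked and unnicked samples, transcribed and untranscribed, with neither nuclease, RNase H, S1 and both. I expect the pair to expose and cut the nicked, transcribed template, leaving a fragment ending at the nick and a smear. S9.6 binding will independently track hybrid removal. I will report footprint loss, and require atomic force microscopy before making any claim about closure.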